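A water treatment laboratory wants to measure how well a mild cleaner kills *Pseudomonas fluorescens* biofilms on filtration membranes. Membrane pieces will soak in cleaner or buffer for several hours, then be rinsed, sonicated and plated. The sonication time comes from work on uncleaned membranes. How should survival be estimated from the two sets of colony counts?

Start with N living cells on a membrane. Sonication releases a fraction f, in colony-forming particles averaging k living cells each. One particle produces one colony, so the dilution-corrected count is C = fN/k. With t for treated and u for untreated samples,

Ct/Cu = (Nt/Nu) × (ft/fu) × (ku/kt).

The colony ratio thus measures survival when release and particle size match. Work on uncleaned membranes establishes neither ft nor kt, and merely doubling kt halves the apparent survival.

Treatments can alter cohesion. Caffeine and xylitol make sucrose-grown biofilms of one *Streptococcus mutans* strain resist sonication, although for this organism and cleaner such a change is only a possibility.

Check about three membranes per group microscopically, using surface residue to judge f and suspended clumps to judge k. If both are similarly scarce, use Ct/Cu. Otherwise, try progressively longer sonication, imaging and plating each group to watch for damage. Apply to all membranes the shortest routine that disperses the most resistant group without reducing viability. Failing that, choose an assay that does not require separated cells.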